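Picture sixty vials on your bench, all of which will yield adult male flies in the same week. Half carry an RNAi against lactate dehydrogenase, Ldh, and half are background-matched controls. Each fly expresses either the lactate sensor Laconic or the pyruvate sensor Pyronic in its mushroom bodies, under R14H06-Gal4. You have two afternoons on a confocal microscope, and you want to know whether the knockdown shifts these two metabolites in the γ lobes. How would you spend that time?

Most of you would image living brains one at a time, because you assume that fixation erases the differences these FRET sensors report. That would cost you both afternoons for a few preparations, and the assumption is wrong here. In adult fly mushroom bodies, Laconic and Pyronic still separate genotypes after brief cold fixation.

So on each imaging day, dissect the brains in PBS, fix them in ice-cold 4% paraformaldehyde for 30 to 45 minutes, and mount them. Above all, handle the genotypes identically, with the same dissection pace and the same time in fixative, so that genotype is the only thing that differs.

Excite at 458 nm and collect three channels simultaneously: donor at 480–500 nm, acceptor at 525–545 nm and autofluorescence at 595–615 nm. Correct for background and autofluorescence by linear unmixing. Then take one 1 μm slice through the widest part of each lobe, average YFP/CFP over the lobe, and compare genotypes.

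Watch the direction. Both sensors lose FRET when they bind their metabolite, so a higher YFP/CFP means less of it. Ldh knockdown raises the Laconic ratio in the γ lobes, meaning less lactate, and lowers the Pyronic ratio, meaning more pyruvate. Neither changes detectably in the Ldh-poor α lobes. Those lobes and the second sensor are your controls, since a uniform optical artifact would not produce that pattern.

What can you claim? These neurons may use Ldh to maintain a resting lactate pool, or they may make lactate during the stress of dissection and early fixation. The genotypes separate either way, but calling it a resting difference takes a matching result in living flies. Your question does not require that. Spend both afternoons on freshly fixed brains, and report the relative difference between genotypes in fixed tissue.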